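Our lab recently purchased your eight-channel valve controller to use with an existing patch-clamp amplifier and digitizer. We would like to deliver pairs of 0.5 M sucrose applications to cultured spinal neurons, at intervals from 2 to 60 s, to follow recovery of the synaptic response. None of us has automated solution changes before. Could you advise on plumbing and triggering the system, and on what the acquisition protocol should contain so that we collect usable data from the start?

Start with two channels, one for external solution and one for the same solution plus 0.5 M sucrose. Run gravity reservoirs through the valves to a low-dead-volume manifold, with a short outlet about 250 µm wide placed a few hundred micrometres from the cell. Match the flows at roughly 0.3 mL/min, raising the sucrose reservoir to offset its viscosity. Prime out bubbles, keep the bath perfusing, and have control solution flow whenever sucrose is off, so that each application ends sharply.

Connect a digitizer digital output to each channel's trigger input, checking the manual for the external TTL setting, and let your acquisition software control the timing. Measure the delay and exchange time with an open pipette and diluted external in the sucrose line. Aim for exchange within about 100 to 200 ms, then confirm that sucrose itself clears well within your 2 s gap. If it lingers, shorten the outlet or increase the flow.

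Each sweep should contain a few seconds of baseline and two 4 s applications. Lengthen these if the current has not reached a plateau, since incomplete depletion distorts recovery. Place a 5 mV hyperpolarizing test pulse about 100 ms before each application, because sucrose itself can raise series resistance, shrinking the second response and understating recovery. Use gaps of 2, 5, 10, 20, 40 and 60 s, measured from the end of the first application. Shuffle their order, rest at least 90 s between pairs, and sample at 10 kHz, saving the valve commands too.

Record at −70 mV in 0.5 µM TTX, with series resistance compensation if stable. For excitatory responses, add 1 µM strychnine and 10 µM gabazine, as spinal cultures have both glycinergic and GABAergic inputs. Include the blockers in both lines.

For analysis, subtract the plateau, integrate each transient, and fit the ratio of second to first charge against interval. Report this as relative recovery, with both resistances. A rise matters little if current times uncompensated resistance stays within a few millivolts. Exclude pairs once the resistance before the first application, or the first response, has drifted by more than about 20%. Flush the lines and valves with distilled water after every session, because dried sucrose causes clogs and sticking.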